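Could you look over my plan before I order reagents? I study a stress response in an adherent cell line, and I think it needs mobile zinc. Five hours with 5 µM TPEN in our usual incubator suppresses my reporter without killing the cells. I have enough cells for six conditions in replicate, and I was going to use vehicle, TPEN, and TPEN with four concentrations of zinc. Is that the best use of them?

Replace two of those zinc conditions with PSP-2 and PSP-2 preloaded with equimolar Cu(I), run beside vehicle and TPEN. PSP-2 is a cell-permeant, Cu(I)-selective chelator, and this pair tests whether your response needs copper.

No zinc series can settle that. With oxygen present, TPEN can pull Cu(I) from tight binding sites and lock it up as Cu(II). That is known from buffer work, so treat it as possible in your cells. Added zinc ties up TPEN and prevents copper removal too, restoring your reporter in either case.

First find tolerated doses of both PSP-2 forms, bracketing 10 µM. Use your last two conditions for another dose and zinc-loaded TPEN, which asks only whether the chelator must be empty. If you can spare cells, check which metals fell by inductively coupled plasma mass spectrometry.

Suppression by free but not loaded PSP-2 points to copper and leaves zinc unproven. If PSP-2 depletes copper without touching the reporter, zinc gains ground, but manipulate a zinc transporter to distinguish it from iron and manganese. Activity from loaded chelators suggests off-target effects.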